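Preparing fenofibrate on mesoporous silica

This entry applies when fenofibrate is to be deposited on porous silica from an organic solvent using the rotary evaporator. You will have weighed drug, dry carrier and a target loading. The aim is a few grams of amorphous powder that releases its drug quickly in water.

1. Dissolve the drug in ethyl acetate, which dissolves it well, and add the silica.
2. Evaporate at atmospheric pressure, vented, with the liquid boiling at 77 °C. Heat probably keeps the drug dissolved while it enters the pores. The customary 40 °C under vacuum can leave crystals and slow release.
3. Withhold vacuum until no liquid is visible, because it cools the liquid even in a hot bath.
4. Dry below 10 mbar for 30 minutes, then check residual solvent.
5. Adjust loading last, since cool processing can mimic overloading.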